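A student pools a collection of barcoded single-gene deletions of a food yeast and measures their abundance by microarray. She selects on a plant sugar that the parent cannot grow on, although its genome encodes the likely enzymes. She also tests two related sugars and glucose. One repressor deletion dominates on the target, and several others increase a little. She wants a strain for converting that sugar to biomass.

Question 1. Why might the dominant strain disappoint?

Outgrowing nondividing competitors takes very little growth, and another repressor may still restrict its pathway.

Question 2. Which lesser hit deserves attention?

She should favor a repressor whose deletion is strongly enriched on related sugars but not glucose, and whose neighboring genes or known targets supply complementary steps.

Question 3. Should she test the singles before combining them?

No, she should build the double immediately, since a useful partner can look useless alone. The benefit is uncertain, so she should grow it beside both singles and the parent before choosing.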